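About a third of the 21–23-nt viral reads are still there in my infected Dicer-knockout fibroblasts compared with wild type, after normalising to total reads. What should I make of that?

My best bet is that the remaining third is mostly viral RNA breakdown products that happen to fall in your size window. The drop is consistent with a Dicer-dependent population in wild type, but the remainder isn't evidence of Dicer-independent siRNAs by itself.

The quickest check is to plot viral read lengths from 18 to 32 nt, separately for each strand and genotype. Dicer products should peak near 22 nt, usually come from both strands and form duplexes with 2-nt 3′ overhangs. Degradation gives a broad distribution, mostly from the more abundant strand. If the knockout has lost the peak and the overhang signature, treat what remains as background and quantify the excess over neighbouring lengths.

If your virus is LCMV, first tally separately any reads starting at a segment terminus with a non-templated 5′ G. These probable mRNA fragments appear largely Dicer-independent and spill from a 20-nt peak into your window. Find them with soft-clipped alignment, counting the G in their length. Keep other terminal reads, since likely siRNAs concentrate there too.

I wouldn't take the one-third figure literally yet. Losing Dicer removes most miRNAs, so everything else takes a larger share of total reads, which can inflate the residual signal. The lines may also support different amounts of virus. Renormalise to spike-ins added per amount of input RNA, or provisionally to several Dicer-independent classes such as rRNA and tRNA fragments, and compare with viral RNA measured by RT-qPCR.

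If a real 22-nt peak survives, look at canonical miRNAs such as let-7 and miR-21 in the same libraries. They should be almost gone. Substantial levels suggest incomplete deletion, contaminating wild-type cells or, with an inducible knockout, lingering protein and miRNAs. Genotype and blot for Dicer, then reclone or wait longer after induction. Check your mocks for viral reads too, since cross-contamination or index misassignment can reproduce the wild-type pattern.

Should it remain ambiguous, sequence Argonaute-bound RNA using TraPR or AGO immunoprecipitation, with spike-ins and three independent infections. Free fragments should largely disappear, but LCMV's terminal RNAs can survive TraPR, so recovery alone doesn't establish Dicer origin. Restoring the peak with wild-type Dicer, but not a catalytic mutant, would be the strongest confirmation.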